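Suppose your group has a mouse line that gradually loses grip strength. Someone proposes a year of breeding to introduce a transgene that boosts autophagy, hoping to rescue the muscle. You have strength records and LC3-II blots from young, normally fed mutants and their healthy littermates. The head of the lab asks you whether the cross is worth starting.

That decision depends on whether flux is reduced, which band intensity alone cannot tell you. Give colchicine at 0.4 mg/kg daily for two days and compare each genotype's increase over vehicle. Feeding mice normally usually works, but reports are mixed, so try your own fed wild types beforehand. Otherwise, two flat responses might persuade you to abandon a sensible rescue. If those controls fail to accumulate LC3-II, or you care about induced flux, get permission to add groups fasted during treatment. And please resist giving extra drug, because mice can die at 0.6 mg/kg.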